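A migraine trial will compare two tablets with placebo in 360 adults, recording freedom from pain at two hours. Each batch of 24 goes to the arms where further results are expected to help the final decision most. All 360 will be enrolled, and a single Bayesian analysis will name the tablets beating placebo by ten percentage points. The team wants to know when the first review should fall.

An arm's observed response rate has variance p(1 − p)/n, so early estimates scatter widely. Continued recruitment dilutes that luck. Expected-loss allocation, however, can drop an apparently convincing winner and leave it selectable, with n still small. Fixing the total does nothing for that arm. This probably explains why dropping can inflate familywise error, although the mechanism is untested.

The first stage sets the minimum n. Therefore, simulate ineffective tablets with 360 patients, enlarging that stage by 24 until familywise error meets its target. Check power, and only afterwards tune any stopping threshold.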